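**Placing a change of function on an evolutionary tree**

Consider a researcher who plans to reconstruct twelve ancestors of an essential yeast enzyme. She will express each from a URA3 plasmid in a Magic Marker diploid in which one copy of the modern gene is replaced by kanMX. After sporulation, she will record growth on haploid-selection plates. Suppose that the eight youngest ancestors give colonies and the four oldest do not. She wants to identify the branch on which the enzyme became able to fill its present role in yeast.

The choice of branch depends on the four negatives, since a single overlooked rescue could move it. With present-day genes, this kind of plating can miss about a third of real rescues, among them partial rescue and rescue by the yeast gene itself. That is grounds for checking ancestral constructs too.

The assay's record differs between laboratories, so she should compare it with tetrad dissection at her own bench. She transforms the ordinary heterozygous deletion strain separately with a few negative ancestors, empty vector and the modern gene. She then sporulates, dissects on nonselective medium and allows about a week for growth, repeating the plating in parallel. Unless the methods agree and the modern gene passes, every negative needs dissection. Even with agreement, those that define the branch deserve it.

A spore is rescued if it resists G418 and fails on 5-FOA, meaning that it has the deletion and cannot lose the plasmid. Small colonies and third survivors count. An ancestor is negative only when both controls behave and many wild-type spores inherit its plasmid without any deletion spore being rescued. She should map these confirmed calls onto the tree and read the branch from them.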